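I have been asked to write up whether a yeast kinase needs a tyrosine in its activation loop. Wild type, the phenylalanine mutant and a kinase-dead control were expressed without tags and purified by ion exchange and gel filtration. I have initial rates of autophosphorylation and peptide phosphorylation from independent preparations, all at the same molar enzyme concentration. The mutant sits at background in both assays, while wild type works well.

Rates like these come from the whole protein in the tube, including anything fused to it. With a GST or MBP fusion I would want a second tag, since a mutant can work with one partner and fail with another while wild type tolerates both. These proteins never carried a tag, so that cannot explain the loss. I will subtract the kinase-dead rate from both rates, divide mutant by wild type, and report the spread between preparations. I can write that the tyrosine is required for activity in vitro.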